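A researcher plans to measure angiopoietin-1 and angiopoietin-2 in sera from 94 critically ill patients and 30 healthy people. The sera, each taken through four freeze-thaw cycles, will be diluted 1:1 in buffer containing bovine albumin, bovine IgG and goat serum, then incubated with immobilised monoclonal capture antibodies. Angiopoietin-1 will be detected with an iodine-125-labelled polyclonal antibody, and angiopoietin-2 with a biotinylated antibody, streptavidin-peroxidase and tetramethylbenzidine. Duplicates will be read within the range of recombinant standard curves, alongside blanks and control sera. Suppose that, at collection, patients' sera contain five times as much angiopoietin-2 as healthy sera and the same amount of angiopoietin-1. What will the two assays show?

The assays should show about five times as much angiopoietin-2 in patients as in healthy people, and similar angiopoietin-1 in both groups. The ratio of angiopoietin-2 to angiopoietin-1 will therefore be about fivefold higher in patients.

Repeated freezing and thawing can damage antibody binding sites, but serum's abundant protein is protective, and four cycles should cause modest loss at most. Both groups also had the same handling, so any proportional loss cancels in the comparison. Erasing the difference would require patients' sera selectively to lose about 80% of their angiopoietin-2, which is implausible. With equal dilution and readings within the standard curves, both detection methods will preserve the true pattern.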